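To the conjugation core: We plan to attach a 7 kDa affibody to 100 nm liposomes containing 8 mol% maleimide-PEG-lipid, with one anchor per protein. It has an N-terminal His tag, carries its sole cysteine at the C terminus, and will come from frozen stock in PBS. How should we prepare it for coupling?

You will need a reduction before the protein meets a very reactive surface, and driving such a step hard can expose more sites than intended. With nanobodies, 200-fold TCEP for 15 minutes at room temperature can apparently open the buried disulfide and give three anchors, so we use 5 minutes and 4 mol% maleimide for them.

That requires an internal disulfide, however, and a chain with one cysteine cannot form one. Even complete reduction gives you a single thiol per protein.

Reduce in the ordinary way, with excess TCEP for 15 minutes at room temperature, and desalt. Couple to your 8 mol% liposomes at pH 7.4 for 2 hours, leave overnight at 4 °C, and quench with cysteine.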